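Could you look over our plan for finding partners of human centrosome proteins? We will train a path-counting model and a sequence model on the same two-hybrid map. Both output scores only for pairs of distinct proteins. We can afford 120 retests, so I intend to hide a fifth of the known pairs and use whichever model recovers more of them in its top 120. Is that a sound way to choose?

Yes, it is. Top-list precision can mislead when a model fills its list with homodimers, which may confirm well without supplying any partners. Your models score only distinct proteins, so neither can earn credit that way, and their precision already reflects partner finding. Give both the same split, exclude training pairs from the rankings, and divide the held-out hits in each top 120 by 120. Then take the better model's best new pairs to the bench, with known positive and random reference pairs alongside. Go ahead with the comparison you proposed.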